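The fluorescence ratio Fv/Fm is used to judge whether stored algae still photosynthesise. I read that it can look healthy when electron transport is undetectable, since it measures the potential of surviving photosystems without making them sustain any work.

Freezing screens have a comparable weakness. A small dose of additive stops light scattering from rising after a thaw, yet rescues almost no protein, because halting aggregate growth is much easier than preventing aggregation. Both readouts award a pass for something easier than the goal.

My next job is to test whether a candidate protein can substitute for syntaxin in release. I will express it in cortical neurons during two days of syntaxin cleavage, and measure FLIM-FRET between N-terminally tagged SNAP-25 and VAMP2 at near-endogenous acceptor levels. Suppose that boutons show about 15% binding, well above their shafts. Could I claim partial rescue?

My easy pass would be two proteins lying close together, and my equivalent of electron flow or soluble protein is fusion. The resemblance is only logical, but it warns that I could credit a useless candidate.

Indeed, this pair stays about 14.5% bound in boutons after syntaxin cleavage with no substitute at all, probably as binary complexes promoted by the active zone. That is close to the untreated bouton-minus-shaft difference. It is the post-fusion cis complexes, and hence shaft FRET, that nearly vanish. So 15% would be no evidence of rescue. I will include cleaved cultures without the candidate, confirm syntaxin loss in both groups, and look for returning shaft signal. I will claim rescue only if directly measured release also exceeds that control.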